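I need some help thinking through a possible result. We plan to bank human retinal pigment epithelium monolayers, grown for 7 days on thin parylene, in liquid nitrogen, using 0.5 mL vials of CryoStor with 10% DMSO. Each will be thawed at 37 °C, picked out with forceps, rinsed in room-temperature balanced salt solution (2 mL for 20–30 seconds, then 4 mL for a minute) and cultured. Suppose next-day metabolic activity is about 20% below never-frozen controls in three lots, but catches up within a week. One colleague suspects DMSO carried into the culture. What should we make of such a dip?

I would read the dip as ordinary, recoverable freeze–thaw injury. DMSO carried into the culture is very unlikely to explain it.

Suppose, as a rough estimate, that the membrane and forceps carry 10 µL at each transfer. The first rinse takes 10% DMSO to about 0.05%, and the second to about 0.0001%, before the medium dilutes it again. Cells generally tolerate around 0.1%, so even much poorer mixing leaves a wide margin. There is also no substantial reservoir. Parylene absorbs very little, the monolayer holds only a tiny volume, and DMSO leaves a single layer of cells over seconds to minutes.

Freezing and thawing, by contrast, commonly kill some cells over the first day and temporarily depress metabolism in the survivors. Repair and some proliferation then close the gap, which fits your time course, although a metabolic assay alone cannot separate the two. I would keep the rinses as they are and report a transient deficit of about 20%, with metabolic recovery within a week in all three lots.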